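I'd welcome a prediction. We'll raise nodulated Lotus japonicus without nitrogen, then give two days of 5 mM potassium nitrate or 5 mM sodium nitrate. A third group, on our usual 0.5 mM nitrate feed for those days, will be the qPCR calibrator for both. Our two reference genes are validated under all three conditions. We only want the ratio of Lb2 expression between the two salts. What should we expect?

Most people would first ask whether sodium shifts your reference genes, but your validation answers that. I paused instead over the calibrator, which gets some of the active ingredient. A partly treated yardstick makes every effect measured against it look smaller. That will happen here, because two days at 0.5 mM nitrate takes away about half of the Lb2 transcript.

To mislead you, however, the calibrator's value has to survive into the answer. You will divide both groups by the same number and then divide one by the other, so it cancels exactly. A nitrate-free calibrator would give an identical ratio.

Since the nitrate doses match, expect a ratio near one, unless the accompanying cation has an effect of its own. Go ahead with your usual calibrator, harvest the groups together, and report the sodium-to-potassium expression ratio with its confidence interval.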